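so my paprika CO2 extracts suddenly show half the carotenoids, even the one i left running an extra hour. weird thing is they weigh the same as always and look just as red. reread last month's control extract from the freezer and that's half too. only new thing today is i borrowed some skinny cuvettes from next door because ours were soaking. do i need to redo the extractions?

No, your extracts are almost certainly fine, since the control halved too. The skinny cuvettes probably have a 5 mm light path instead of 10 mm, which halves the absorbance.

1. Check the path length and orientation. Many narrow cuvettes are 10 mm one way and 4–5 mm the other, so they may just need a quarter turn.
2. Read the same control solution in a borrowed cuvette and one of yours, clean and dry, blanking each. If yours reads normally and theirs is 5 mm, double today's results.
3. If theirs is 10 mm, the beam may be clipping the walls or missing the liquid, so reread everything in yours.

If both read low, check the wavelength and make a fresh dilution.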